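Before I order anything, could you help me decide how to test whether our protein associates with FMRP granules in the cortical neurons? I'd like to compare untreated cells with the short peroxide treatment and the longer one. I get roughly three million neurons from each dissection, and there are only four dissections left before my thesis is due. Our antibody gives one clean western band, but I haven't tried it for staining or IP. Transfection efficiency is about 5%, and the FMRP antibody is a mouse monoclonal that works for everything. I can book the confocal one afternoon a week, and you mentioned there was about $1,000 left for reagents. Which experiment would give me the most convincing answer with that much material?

I'd co-stain the endogenous proteins and quantify by confocal. One dissection can supply all three conditions, whereas co-IP could consume the whole prep and wouldn't show that the association is in granules.

Use the first dissection to validate your antibody. Plate about 75,000 neurons per 12 mm coverslip and compare 4% paraformaldehyde for 15 minutes followed by 0.1% Triton with cold methanol, trying 1:100 and 1:500 dilutions. Check specificity with a GFP-marked shRNA for four to five days. Your 5% efficiency is enough, because untransfected neighbors provide the control. Confirm your antibody's host before ordering, since two mouse antibodies need isotype-specific secondaries or direct labeling.

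Use the other three dissections as biological replicates at the same culture age, with two or three coverslips per condition. Stagger the peroxide so everything is fixed together, dilute it fresh, and check that the longer treatment leaves dendrites intact. Include single-primary controls and 0.5 mM arsenite for 45 minutes as a positive control for granule formation. Fixed slides can wait for your confocal afternoon.

Image 10 to 15 neurons per condition per dissection, blinded, with sequential channels and identical settings. Outline granules using FMRP alone, then measure your protein's intensity inside them relative to the adjacent cytoplasm. Shift one channel along the dendrite to estimate chance overlap, and do statistics on dissection means.

Spend first on cross-adsorbed secondaries and the knockdown constructs, then on a G3BP1 antibody from a third species if you want to distinguish stress granules from transport granules. If your antibody fails, use the remainder on a construct with a small tag and image only the weakest expressers, since overexpression can create granules. If staining works, proximity ligation is a useful addition, though it could take most of your budget.

Plate the spare neurons too, and freeze treated pellets. You can later pull down with the proven FMRP antibody and blot for your protein, with IgG and RNase controls.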